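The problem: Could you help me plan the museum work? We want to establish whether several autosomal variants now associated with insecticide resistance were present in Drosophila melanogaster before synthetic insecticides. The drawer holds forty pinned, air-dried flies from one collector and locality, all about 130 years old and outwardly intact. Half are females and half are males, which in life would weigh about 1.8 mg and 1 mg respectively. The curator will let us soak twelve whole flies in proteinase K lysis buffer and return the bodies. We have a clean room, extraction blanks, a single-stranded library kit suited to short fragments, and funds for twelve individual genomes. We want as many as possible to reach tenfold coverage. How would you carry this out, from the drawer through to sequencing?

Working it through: The choice I cannot undo is which twelve flies to soak. Females look like the natural pick, since they weigh nearly twice as much and should have started with more DNA. Their second X chromosome is no advantage for autosomal variants, though, and coverage depends on how many usable fly molecules survive today.

Would a male simply be too small? Tenfold coverage is under two billion bases, equivalent to about two picograms of unique, sequenced DNA. A fly starts with on the order of a hundred nanograms or more. Losses will be enormous, but that means differences in preservation can easily outweigh a factor of 1.8.

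Could preservation itself differ by sex? Age, collector and locality are shared, and an intact exterior says little about the inside. But these flies were air-dried, and nucleases and microbes keep working until the water is gone. A small male should dry faster than a female with a bulky abdomen full of eggs and gut contents. Her extra mass could therefore mean longer decay, shorter fragments and more microbial DNA, though results differ between labs on whether larger specimens give weaker libraries. The single-stranded kit recovers short molecules, but cannot make the very shortest map uniquely. This is an inference, and I am only moderately confident, but it tips me toward males.

I will start with four males, keeping eight permissions in reserve. After photographing them, I will soak each separately in the clean room alongside the blanks, rinse and return the bodies, purify with a method that retains short fragments, and build indexed single-stranded libraries. Shallow sequencing will show fly DNA content, mappable length and library complexity. Only if these project below tenfold for lack of molecules will I try two females before choosing the remainder.

Because cytosine deamination can imitate a resistance substitution, I will require candidate alleles to appear in several independent molecules away from read ends. Finding one would establish its early presence, while missing it among twenty-four chromosomes would not establish absence.

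Unless that first batch disappoints, I will take eight more males and sequence all twelve to depth.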